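A hurried analyst might take larger NMR integrals in one group of fecal extracts to mean more metabolite. Yet the peaks may simply stand on a higher background, probably from residual large molecules. When an unrelated signal overlaps the target and differs between groups, it can manufacture a difference, especially where the target is faint.

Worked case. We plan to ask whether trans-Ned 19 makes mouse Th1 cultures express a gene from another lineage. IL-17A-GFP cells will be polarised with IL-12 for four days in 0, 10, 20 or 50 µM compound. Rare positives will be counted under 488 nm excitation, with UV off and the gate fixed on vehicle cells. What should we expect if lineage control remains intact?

The target is again scarce, and the groups differ in a possible source of overlapping signal, the fluorescent drug. Its light raises each cell as the background raises each peak. Because almost every cell is negative, even a small shift could multiply the apparent positives and imply lineage switching.

A steady, repeatable rise with dose is therefore possible, since trans-Ned 19 can contribute GFP-channel fluorescence with the UV laser off. Its size cannot be predicted. Prepare nonreporter Th1 cells at every concentration, with matching exposure, washing and acquisition, and score each reporter culture against the 99.5th percentile of the nonreporter cells given its dose.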